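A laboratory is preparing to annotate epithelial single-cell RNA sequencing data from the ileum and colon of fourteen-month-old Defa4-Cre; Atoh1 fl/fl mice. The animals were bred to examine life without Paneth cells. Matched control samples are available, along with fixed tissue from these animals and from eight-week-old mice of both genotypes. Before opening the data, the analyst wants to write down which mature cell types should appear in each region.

The prediction follows from how the sampled epithelium was built.

1. Begin with the deletion. Defa4-Cre nominally targets Paneth cells, which suggests removing only that cluster from the expected list. But Cre remains available throughout life, and every descendant of a recombined cell inherits the deletion.

2. Add time. If a stem cell occasionally recombines, or a recombined cell reverts to a stem cell, permanently mutant crypts could accumulate. This explanation is untested, but it would account for the cross being Paneth-specific in youth and broadly deficient later.

3. List the lineages that need the gene. Paneth, goblet and enteroendocrine cells all require Atoh1. This list sets the possible extent of the late phenotype. At fourteen months, predict an ileum dominated by enterocytes, with all three depleted or absent. Leave tuft cells open, since they can form there without Atoh1.

4. Restrict the prediction to where the driver acts. Regional specificity persists, so the colon should contain colonocytes, goblet, enteroendocrine and tuft cells. It will lack Paneth cells, as normal mouse colon does.

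5. Test the prediction in sections. Stain for lysozyme, MUC2, chromogranin A and DCLK1, using the same animal's colon as a positive control for the last three. Count ileal cells per crypt-villus unit at both ages against age-matched controls. Add intermediate ages if you need to locate the transition. This check matters because the supporting evidence is sparse, comes from animals overexpressing TNF, and does not establish onset.

6. Match the interpretation to the counts. If the loss is broad, the old mice can help distinguish small intestinal from colonic secretory functions, but their expression changes cannot be assigned to Paneth cells alone. Reserve that claim for validated young mice, and corroborate it with Cre-activated ablation, which kills recombined cells and so should leave no mutant clones.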